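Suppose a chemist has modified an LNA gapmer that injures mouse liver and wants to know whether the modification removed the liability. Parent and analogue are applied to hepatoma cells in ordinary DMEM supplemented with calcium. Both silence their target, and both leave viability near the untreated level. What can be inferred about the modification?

Most people would compare those viabilities directly. But ATP supply equals glycolytic plus mitochondrial output, so glucose can sustain cells despite mitochondrial injury. Galactose shrinks the first term, letting injury show as death and caspase activation.

Therefore, dose both compounds for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Calculate (treated − blank)/(untreated − blank) within that medium. Gapmer evidence is sparse, so credit the modification only if the parent kills while analogue-treated and untreated cells stay healthy.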